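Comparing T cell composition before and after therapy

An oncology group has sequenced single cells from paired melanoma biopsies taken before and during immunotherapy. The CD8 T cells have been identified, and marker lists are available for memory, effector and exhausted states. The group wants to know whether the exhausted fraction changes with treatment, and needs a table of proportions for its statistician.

The proportions depend on how cells are labeled. Taking the largest `score_genes` value is unreliable here because its controls come from 25 expression bins, the highest of which covers an enormous range. Markers low in that bin are overcorrected, while those near its top are undercorrected. Each list acquires its own offset, even if no genes are shared. Since T cell states differ only modestly, one label can absorb the others and conceal a treatment effect.

Begin instead with Adjusted Neighborhood Scoring:

1. Combine the CD8 cells from all patients and both visits. Separate scoring would give each biopsy different controls and amplify batch differences.
2. Order all genes by mean log-normalized expression in this pool.
3. Set the control size to c = 100, and drop markers among the top c/2 genes, which cannot be matched. If few survive, extend the list or lower c.
4. For each signature, remove its genes from the ordering and average the gene means in every window of c consecutive genes.
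5. Give each marker the window whose average lies closest to its own mean. This matching is what removes the offset.
6. In each cell, calculate score = mean over markers of (marker expression − mean expression of its controls).
7. Label the cell by its largest score.

Before counting, confirm that each signature averages near zero, and plot the scores within independently identified groups. A signature that wins everywhere suggests an offset. If reference labels exist, compare your balanced accuracy with that of ten-fold cross-validated logistic regression on the same scores. A large gap indicates mismatched scales, whereas two low values indicate weak signatures.

Finally, calculate each biopsy's exhausted fraction and compare visits within patients. These fractions are relative to the pooled cells and cannot prove that exhaustion is present. Examine the continuous scores too, since labels hide gradual transitions.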